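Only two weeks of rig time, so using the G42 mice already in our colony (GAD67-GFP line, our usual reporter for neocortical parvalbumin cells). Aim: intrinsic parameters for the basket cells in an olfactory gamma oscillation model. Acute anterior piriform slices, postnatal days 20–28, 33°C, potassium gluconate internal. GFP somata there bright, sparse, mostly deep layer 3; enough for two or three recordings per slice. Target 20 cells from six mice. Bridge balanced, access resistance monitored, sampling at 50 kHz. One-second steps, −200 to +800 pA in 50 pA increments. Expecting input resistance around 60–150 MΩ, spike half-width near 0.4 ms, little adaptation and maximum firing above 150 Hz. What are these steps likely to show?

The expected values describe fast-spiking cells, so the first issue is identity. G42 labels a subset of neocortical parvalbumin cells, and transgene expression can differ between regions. The labelling pattern is the only local evidence on that point, and it is not reassuring. A reporter for piriform basket cells should mark a fair number near the principal somata of layer 2, whereas these cells are few and deep. Since GFP is driven by GAD67 sequences, it could be marking another kind of interneuron here.

Anatomy can raise that doubt but cannot supply firing properties, which had to be measured experimentally in these cells. On the modest evidence available, they usually have resistances of several hundred megohms, half-widths near 1 ms, strongly adapting trains and peak rates well below 100 Hz. At 450 MΩ, a 50 pA step gives about 22 mV, so the proposed series would cross threshold within a step or two and overdrive the cells at both extremes.

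The steps are therefore likely to show mostly non-fast-spiking neurons, unsuitable for the model's basket population. A single opening session can verify this by comparing several piriform GFP cells, stepped in 5–10 pA increments, with neocortical GFP cells from the same slices. The remaining rig time should be planned around multipolar cells nearer layer 2, chosen without relying on fluorescence and filled to confirm basket axons.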